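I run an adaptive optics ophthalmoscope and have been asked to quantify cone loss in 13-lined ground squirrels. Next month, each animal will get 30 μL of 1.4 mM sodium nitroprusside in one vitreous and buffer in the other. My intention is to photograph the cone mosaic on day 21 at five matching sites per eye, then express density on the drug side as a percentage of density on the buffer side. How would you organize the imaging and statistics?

A retina-damaging dose of nitroprusside in one squirrel eye can also harm the other, even when that eye receives only buffer. Changing the instrument does not repair the reference. Any cones lost on the buffer side lower your denominator and make survival look better than it is.

Your priorities are therefore to image both mosaics before injection and to randomize additional squirrels, balanced for age and season, to buffer in both eyes.

On day 21, use vessel landmarks to return to the original sites. Compute each eye's cone loss as 1 − final density/starting density. The drug effect is the average loss in nitroprusside eyes minus the average in buffer-only animals, with each squirrel contributing one value.

Then treat the dosed animals' buffer eyes as a second outcome, tested against those same controls. Count cones on coded images and report how many eyes have lesions.

Evidence for injury to the second eye is sparse and rests on optical coherence tomography. Add volume scans to check your own animals and to catch patches between your five sites.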